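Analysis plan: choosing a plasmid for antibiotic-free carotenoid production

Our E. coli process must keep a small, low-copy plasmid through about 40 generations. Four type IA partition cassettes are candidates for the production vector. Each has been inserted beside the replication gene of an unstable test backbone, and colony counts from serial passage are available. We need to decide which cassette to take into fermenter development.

We will postpone ranking, because ParB spreading from parS can silence backbone genes and make a good cassette look useless. We will flank each complete cassette, including parS, with symmetric, high-affinity lac operators and put lacIq on the backbone. Operators alone are insufficient, since the roadblock needs abundant LacI. The origin, replication genes, marker and reporter will stay outside. We will then rank retention at 40 generations, without lac inducers, against matched empty vectors. Evidence for this design is narrow, so we will also test each construct without lacIq.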